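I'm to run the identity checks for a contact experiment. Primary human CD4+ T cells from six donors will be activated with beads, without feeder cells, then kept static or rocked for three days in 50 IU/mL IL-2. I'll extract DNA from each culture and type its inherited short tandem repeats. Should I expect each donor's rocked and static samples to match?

Foreign DNA from feeders is the obvious worry, but these cultures won't contain any.

What makes me pause is that one arm spends days in a different physical environment. A treatment meant only to separate cells can change their state too, perhaps by interrupting signals between neighbours. In activated CD4+ cells, rocking can lower surface CD25 and ICAM-1 despite added IL-2. Labs' results vary, so I would check both markers if I were attributing a functional difference to contact.

To mislead me, though, that shift needs a readout that depends on activation, and mine is inherited repeat length. The rocked cells may well be dimmer for both markers, but they will carry the same alleles. I expect matching profiles, and would treat a mismatch as a possible swap or contamination. I'll extract and type the DNA as usual, with no added staining.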